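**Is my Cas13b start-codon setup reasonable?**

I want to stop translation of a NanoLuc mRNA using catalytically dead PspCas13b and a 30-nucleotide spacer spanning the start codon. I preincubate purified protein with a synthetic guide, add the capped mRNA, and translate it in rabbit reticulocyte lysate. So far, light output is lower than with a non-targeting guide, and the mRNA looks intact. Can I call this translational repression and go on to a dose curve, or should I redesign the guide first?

**Best answer:** Yes, go ahead with that guide. Start-codon blocking can be weak in cells when guides are transcribed from U6, because they stay mostly nuclear while translation happens in the cytoplasm. A modified U1 cassette helps there by getting the guide exported.

You are adding a preassembled complex to lysate, so there is no nucleus to hold the guide back. Less light from intact mRNA, relative to your non-targeting control, supports translational repression. Titrate the complex against a fixed amount of mRNA, with replicates and a matched non-targeting complex at each dose.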